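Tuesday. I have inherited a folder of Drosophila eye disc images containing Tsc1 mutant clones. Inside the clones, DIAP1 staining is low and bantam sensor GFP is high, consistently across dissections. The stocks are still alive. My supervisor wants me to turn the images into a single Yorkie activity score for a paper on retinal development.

My first thought is to invert the sensor signal and average it with DIAP1. But losing Tsc1 hyperactivates TOR, and in wing discs high TOR lowers DIAP1 and bantam without detectably reducing Yorkie activity. Both oppose apoptosis, so a response favoring death could move them together every time. My score could be very reproducible and still measure something else. The wing evidence is thin and the mechanism unknown, so I need to test the eye directly.

1. Above all, I need transcription. I will put fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 enhancer reporter into the clone background, comparing clones with neighbors at the same position relative to the furrow.
2. I will knock down Yorkie to see which reporters can fall in that region. Otherwise a flat signal tells me nothing.
3. I will stain DIAP1 in the reporter discs. Less protein with steady transcription would point to regulation that bypasses Yorkie.
4. I will read localization and S168 phosphorylation only beside the reporters. In the TOR-inhibited wing pouch, Yorkie looks activated by both measures while binding and output decline. That nuclear buildup does not seem to occur in the eye, but it shows why neither measure settles activity.
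5. If readouts conflict, I will use chromatin immunoprecipitation with IgG, unrelated-locus and Yorkie-knockdown controls. Wing preparations need 150–200 discs per genotype for only two- to threefold diap1 enrichment, so I should pilot this and use largely mutant discs.
6. I will stain for active caspase. If death is hiding growth, restoring DIAP1 or bantam at levels that cause no overgrowth alone should reveal it.

I will claim reduced Yorkie activity only if reporters fall, ideally with lower occupancy and unrelated genes unchanged. Today I can report two separate decreases, with a Yorkie-independent cause favored by analogy with the wing.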